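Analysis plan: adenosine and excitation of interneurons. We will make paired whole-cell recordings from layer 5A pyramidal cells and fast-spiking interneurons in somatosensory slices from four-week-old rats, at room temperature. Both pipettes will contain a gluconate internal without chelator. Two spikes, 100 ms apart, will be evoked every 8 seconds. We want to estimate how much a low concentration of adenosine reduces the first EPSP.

At this connection, dialysing the pyramidal cell appears to raise release probability even without chelator, nearly doubling EPSPs over 20–30 minutes. An immediate baseline could therefore hide adenosine's inhibition.

We will log both break-in times and first follow untreated pairs for 50 minutes. Amplitudes will be averaged in five-sweep bins and normalised to the last ten minutes. Growth with fewer failures and a lower paired-pulse ratio (mean EPSP2 divided by mean EPSP1) will suggest increased release.

Because postsynaptic changes can also shift these measures, we will locate the source by replacement. After holding an interneuron for at least 45 minutes, we will patch a fresh connected pyramidal cell. Separate recordings will replace the interneuron instead. We expect only a new pyramidal cell to restart the growth, although the evidence for this is limited.

For adenosine experiments, we will wait 30 minutes from pyramidal break-in, then require 50–100 flat baseline sweeps. Inhibition will be 1 − (mean drug EPSP1 / mean baseline EPSP1). Access resistance changes above 15% will exclude a recording. Early and plateau values will be reported separately.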